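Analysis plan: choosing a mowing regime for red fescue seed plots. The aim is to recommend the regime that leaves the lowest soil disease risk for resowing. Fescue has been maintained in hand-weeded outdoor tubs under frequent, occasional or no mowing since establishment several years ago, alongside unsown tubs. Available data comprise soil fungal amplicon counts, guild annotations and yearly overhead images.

Regimes will be ranked only after the hosts of the responding fungi have been checked. Ranking on total pathogen share could reward a regime for suppressing a single parasite of moss. Hand weeding leaves moss behind, and absence from unsown tubs cannot establish a fescue host because their microclimate also differs.

For each pair of regimes, we will calculate contribution = difference in a taxon's mean relative abundance / difference in the guild's mean relative abundance. Leading contributors will have their identity and published hosts reviewed. Abundance and diversity models will then be repeated, omitting first the dominant taxon and then all specialists on other plants. Every version's effect sizes will be reported.

The recommendation will rest on plausible fescue pathogens, including the dominant taxon if it is one. If regimes differ only through another plant's parasite, we will state that these data support no choice on disease grounds, and propose no mechanism involving fescue.

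Because evidence for moss-driven effects is limited, any suspect will be compared with moss cover in the images and sought separately in moss and fescue tissue.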